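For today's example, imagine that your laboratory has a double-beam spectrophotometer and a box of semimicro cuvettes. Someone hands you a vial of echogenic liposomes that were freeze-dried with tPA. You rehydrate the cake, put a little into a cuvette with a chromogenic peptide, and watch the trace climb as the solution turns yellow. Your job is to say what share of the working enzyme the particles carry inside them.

It is tempting to call that trace the outside enzyme and then add detergent to get the total. But in these particles, the peptide can reach enclosed tPA too. Subtract one trace from the other, and you may cancel the very thing you wanted, in a cuvette just as in a microplate.

So we distinguish the pools with something bigger, the inhibitor protein PAI-1.

Bring your sample to 3–5 µM tPA in HEPES-buffered saline at pH 7.4, and label four tubes. A gets buffer, B gets inhibitor, C gets detergent, and D gets both. Keep their volumes equal. The detergent, 0.5% Triton X-100, goes in first. Active PAI-1 follows, at two to four times the molar amount of tPA. Each needs five minutes at room temperature. Do all this with free enzyme as well.

Next, dilute 40-fold and onward in buffer containing 1 mg/mL BSA, until halving the concentration halves the rate. Mix 500 µL with 500 µL of 2 mM substrate, and read the initial slope at 405 nm against a matched blank. Stagger the tubes so that their incubation times agree.

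Now, B still turns yellow. Has your inhibitor failed? If it stops free tPA, nearly flattens D, and cannot lower B at higher doses, it has worked. You are looking at shielded enzyme, and **100 × B/A** is your enclosed percentage. Write 100 × D/C next to it as background, and remember that shielding does not prove the enzyme sits in the lumen.

Other groups have had mixed results, so test your own vial. Correct C for whatever Triton does to free tPA. If that value stands clearly above A, your membranes may be tighter, and you should put it into 100 × [1 − (A − B)/C].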